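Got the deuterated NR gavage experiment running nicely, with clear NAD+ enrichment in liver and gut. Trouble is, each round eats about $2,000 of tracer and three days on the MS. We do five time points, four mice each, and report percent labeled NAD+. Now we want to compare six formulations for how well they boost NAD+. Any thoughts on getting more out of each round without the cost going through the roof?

Screen the formulations with unlabeled NR and measure absolute NAD+. You now want to know how much the pool grows, and percent labeled cannot tell you that, since new NAD+ can replace old without any net gain.

- Pick one time near the peak in your existing data, using total NAD+ if you can recover it. Add a later point if any formulation is slow release.
- Run all six at the same molar NR dose, alongside vehicle and your current preparation. Six mice per group makes 48 for one time point, but check that number against your variance and the smallest difference you care about.
- Measure NAD+ per mg tissue with an enzymatic cycling assay, checked against a dozen samples by MS. A short targeted LC-MS run with an internal standard is better if you also need related metabolites.
- Include every group on each dosing day, with matched feeding and collection times, so that batch effects do not decide the ranking.

Then use tracer on the best one or two, if you need to show where the extra NAD+ came from. Two formulations at one time point with four mice each would use about $800 worth.

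Bank plasma and spare snap-frozen tissue, and check NR content in each formulation on dosing day, because degradation in solution can look like poor delivery.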